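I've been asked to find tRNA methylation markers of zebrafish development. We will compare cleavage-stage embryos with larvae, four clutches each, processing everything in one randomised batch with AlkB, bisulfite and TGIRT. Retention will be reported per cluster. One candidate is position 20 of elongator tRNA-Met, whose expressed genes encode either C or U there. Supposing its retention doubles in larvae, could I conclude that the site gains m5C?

A batch effect would be most people's objection, but the stages will be randomised and processed together. What bothers me is that I'd be comparing averages over a mixture whose makeup is free to change.

Such an average can move while every component behaves exactly as before. And if a component thought to be blank can imitate the signal, the average can rise without the thing of interest being present in either sample.

The apparent blanks here are the U20 transcripts. I can't treat them that way, since a modified uridine at this position, probably acp3U, withstands AlkB and is often read as C after TGIRT. Say it is misread 40% of the time. A rise in the U20 share from a quarter to a half would take retention from 10% to 20% without any m5C. More complete modification of the uridine could raise it too. All four clutches might agree, and I'd be advertising a methylation marker that wasn't one.

So doubling alone wouldn't even establish a modified cytosine, because the U-encoding members could supply all the retained C. For each stage I'll prepare untreated and AlkB-only libraries alongside the bisulfite one. Separating genes by differences away from position 20, I'll use the AlkB-only reads to estimate the C20 share, f, and the U-to-C error rate, e, afresh at each stage. I won't simply divide by f. I'll claim a gain in m5C only if retention rises within reads independently assigned to C20 genes, or the pooled data still show it once each stage's (1−f)·e and dilution are accounted for.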